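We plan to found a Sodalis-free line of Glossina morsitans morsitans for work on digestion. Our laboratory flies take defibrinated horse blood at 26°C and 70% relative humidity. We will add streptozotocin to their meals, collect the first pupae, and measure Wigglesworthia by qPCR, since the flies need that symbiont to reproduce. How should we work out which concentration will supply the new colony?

Start from what supplies a colony. In each reproductive cycle, usable founders = surviving females × larvae per surviving female × fraction reaching adulthood × fraction of those adults free of Sodalis. The total yield is the sum over cycles.

Collecting the first pupae informs only the first term of that sum. Filling in later terms from Wigglesworthia qPCR requires an assumption, namely that normal density means continued breeding.

That assumption fails with streptozotocin. At 2.5–20 µg/ml of blood, the ovaries atrophy and deposition stops after the first cycle, while Wigglesworthia density remains normal. Every later term becomes zero, so N mothers yield at most N larvae. Only about half will be daughters, too few even to replace their mothers.

At 0.5 µg/ml fed continuously, fecundity is preserved and the treatment yields fertile, Sodalis-free offspring, so the sum keeps growing. The second term is therefore the earliest that reveals whether breeding continues.

Feed 0.5 µg/ml in every meal from emergence, screen the offspring for Sodalis, and compare larvae per surviving female with untreated controls through at least cycle two.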